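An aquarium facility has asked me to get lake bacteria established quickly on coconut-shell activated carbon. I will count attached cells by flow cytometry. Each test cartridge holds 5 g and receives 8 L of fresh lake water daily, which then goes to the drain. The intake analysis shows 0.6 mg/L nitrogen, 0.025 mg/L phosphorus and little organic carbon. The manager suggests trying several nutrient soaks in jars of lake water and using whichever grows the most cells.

Screening in jars is the customary shortcut, but it favours whichever soak brings its own minerals. A jar soon runs out of nitrogen or phosphorus, making LB look best even when sucrose would do better in a cartridge.

I should count what the flow delivers. Concentration × daily flow × eight days ÷ 5 g comes to 7.7 mg nitrogen and 0.32 mg phosphorus per gram. That covers the approximately 1.2 mg and 0.26 mg required for 10 mg substrate carbon, so sucrose, which adsorbs strongly, is my first choice.

Each cartridge's granules will be shaken for 24 hours in 250 mL of sterile 0.48 g/L sucrose, then rinsed. I will measure the loss of dissolved organic carbon to see whether this material takes it up.

My expectation of several times more biofilm comes from groundwater and may not transfer to a lake. I will therefore run sucrose, LB and unloaded cartridges under flow, comparing identically sonicated samples per dry gram around day eight. I will warn the manager that the boost is temporary.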